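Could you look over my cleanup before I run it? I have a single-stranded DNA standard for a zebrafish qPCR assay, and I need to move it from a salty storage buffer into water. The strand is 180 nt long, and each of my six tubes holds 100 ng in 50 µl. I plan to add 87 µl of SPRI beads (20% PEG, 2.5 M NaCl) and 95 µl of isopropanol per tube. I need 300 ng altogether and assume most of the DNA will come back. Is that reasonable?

Yes, go ahead as planned. Your volumes give 7.5% PEG and about 41% isopropanol. That mixture causes heavy losses when the wanted strand is very short: below about 40 nt, most of it stays in the supernatant. However, binding is already nearly complete by the mid-sixties in length. Your strand is 180 nt, so you have no reason to raise the alcohol or prepare extra tubes.

Resuspend the beads thoroughly, add them and the isopropanol, mix, and allow your usual binding time. Put the tubes on the magnet and remove the liquid once it is clear. Wash with fresh ethanol solution as your bead protocol directs, let the pellets dry briefly, and elute in water.

Pool the eluates and measure them with a fluorometric assay for single-stranded DNA, multiplying concentration by volume to get the total. You start with 600 ng and need only half of it, which leaves comfortable room for ordinary handling losses. Use the measured concentration when you make the dilution series for your standard curve.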